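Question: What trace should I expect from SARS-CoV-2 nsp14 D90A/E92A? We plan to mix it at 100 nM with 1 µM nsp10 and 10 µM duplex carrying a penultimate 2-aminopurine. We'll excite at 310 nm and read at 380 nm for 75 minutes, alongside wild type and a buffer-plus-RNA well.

Best answer: People often worry about tryptophan background, but excitation at 310 nm largely avoids it. The harder issue is that you're watching a crippled catalyst on a timescale much longer than the healthy one is likely to need. Once the fast reaction runs out of substrate, even a feeble one goes on closing the gap. Your mutant could therefore leave the baseline, and you might reject a sound experiment as contaminated.

Expect a quick wild-type plateau and a flat blank, but no one can promise the mutant's shape. With nsp10 it can pause and then rise slowly, a pause consistent with your reporter needing two cuts. In other hands it is inactive by FRET or gel despite generous amounts of enzyme. Whether the assay format explains this is untested.

Run a pilot for the full 75 minutes, since a short read can mistake a lag for inactivity. Purify the subunits separately, and include wells with just 100 nM mutant and just 1 µM nsp10 beside the mixture. Suspect contaminating RNase if either rivals the mixture. A signal confined to the mixture supports intrinsic activity, though carried-over wild type would do the same. Check that preparation on a gel too, and state your detection limit with whatever you find.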